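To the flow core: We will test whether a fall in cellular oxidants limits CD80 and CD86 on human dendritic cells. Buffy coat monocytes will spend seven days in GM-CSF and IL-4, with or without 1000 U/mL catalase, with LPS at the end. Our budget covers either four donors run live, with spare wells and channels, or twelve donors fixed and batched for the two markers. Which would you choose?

Reply: The choice turns on the fall in oxidants, which your design infers from what is added to the medium. Over several days, cells can revise their production of a molecule that is being consumed around them, and the net change inside could go either way.

Twelve fixed donors would tell you precisely how far catalase lowers the markers. They would also leave you reporting oxidant deprivation in cells that may be experiencing the reverse. In this protocol the internal signal can rise by about 60% while medium peroxide falls by about a third. Those sizes are provisional, and the cause is probably heightened production.

Take the four live donors. Put CellROX in a free channel, bring unstained cells from every arm, and test the matching supernatants with Amplex UltraRed and peroxidase. Use the spare wells to cross both arms with vehicle and two suppressors of intracellular oxidants, DPI near 10 µM and MitoQ near 20 nM, adjusted to keep the cells alive. Your hypothesis predicts that they will mimic catalase. If they counteract it instead, attribute the effect to increased intracellular oxidants.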